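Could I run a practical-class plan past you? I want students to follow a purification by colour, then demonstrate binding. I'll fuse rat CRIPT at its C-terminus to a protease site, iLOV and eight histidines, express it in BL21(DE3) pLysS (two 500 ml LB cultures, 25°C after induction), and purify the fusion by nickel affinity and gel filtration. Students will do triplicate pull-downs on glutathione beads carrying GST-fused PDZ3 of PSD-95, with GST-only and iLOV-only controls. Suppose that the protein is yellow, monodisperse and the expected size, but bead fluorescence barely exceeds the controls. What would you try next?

Yellow colour tells me that iLOV has folded and bound its flavin, and a monodisperse peak of the right size argues against aggregation or degradation. So could the tag be blocking the binding site? That depends on where PDZ3 grips CRIPT, and it grips the extreme C-terminus, which ends in QTSV. The valine side chain sits in a pocket, and its free carboxylate binds a conserved loop. Your fusion turns that carboxylate into a peptide bond, so I'd expect near-background binding even from perfectly folded protein.

Would cleavage rescue it? Probably not, because TEV or 3C protease would leave several extra residues after the valine, and you would lose the fluorescent readout too. A longer linker wouldn't restore the free end either.

I'd reclone it as His8–iLOV–protease site–CRIPT, with a stop codon immediately after the native valine. Keep the same purification and controls, and try it once before the class. Students should still be able to follow the yellow protein, and the PDZ3 beads should now fluoresce clearly above the controls.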